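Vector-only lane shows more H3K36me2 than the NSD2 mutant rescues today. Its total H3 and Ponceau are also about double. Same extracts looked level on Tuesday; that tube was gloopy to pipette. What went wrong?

You most likely overloaded the vector lane because that extract is full of unsheared genomic DNA. Gloopy lysate pipettes in strings and clumps, so the same nominal volume can load evenly on Tuesday and double today. Total H3 and Ponceau both doubling points to loading, and gives you no reason to think the mutants are suppressing H3K36me2.

The quickest check is to divide H3K36me2 by total H3 in each lane of today's scan. If the vector ratio falls back to about that of the inactive mutants, or to Tuesday's pattern, loading explains it. Treat that as a rough check and rerun for your numbers, because histone signals saturate easily and may not correct accurately across a twofold difference.

Before rerunning, sonicate the extract until it drips cleanly from a tip. Three to five pulses of about 10 seconds at low probe power usually do it, with cooling between pulses and the tip submerged to avoid foam. Treat all the extracts alike so histone recovery is comparable. For volumes too small to probe, use a bath sonicator, or Benzonase with 1 to 2 mM magnesium for 15 to 30 minutes if the buffer has little or no SDS. Ten passes through a 25-gauge needle also help, though you lose some sample.

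Then heat in sample buffer at 95°C for five minutes, spin, and load equal amounts. Shear before spinning, since the histones travel with the DNA and discarding the blob discards them too. Remeasure protein after shearing, or balance the loads on a quick Coomassie gel, as any earlier reading from that tube is suspect. Around 5 to 10 µg of whole-cell extract is usually plenty, and half and double loads of the wild-type rescue will show whether both antibodies respond linearly.

If the tube still won't pipette reproducibly, remake the set with two to three times more lysis buffer and shear before aliquoting.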